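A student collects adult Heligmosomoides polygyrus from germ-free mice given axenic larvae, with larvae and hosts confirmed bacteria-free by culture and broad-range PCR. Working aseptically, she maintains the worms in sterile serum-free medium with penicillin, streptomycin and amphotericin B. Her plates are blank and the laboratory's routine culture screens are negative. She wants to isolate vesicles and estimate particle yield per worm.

**When does this drug mixture fall short?** It falls short when worms bring mycoplasma from their host's gut. These bacteria can survive, evade plating and join the vesicle fraction, which calls for ciprofloxacin and specific daily testing.

**Does that source exist here?** It does not. The worms developed from bacteria-free larvae in germ-free hosts, so they had no gut bacteria to carry over.

**How should she proceed?** She should keep her usual medium and aseptic routine, without adding ciprofloxacin, then isolate vesicles, subtract the worm-free background and divide total particles by worm number.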